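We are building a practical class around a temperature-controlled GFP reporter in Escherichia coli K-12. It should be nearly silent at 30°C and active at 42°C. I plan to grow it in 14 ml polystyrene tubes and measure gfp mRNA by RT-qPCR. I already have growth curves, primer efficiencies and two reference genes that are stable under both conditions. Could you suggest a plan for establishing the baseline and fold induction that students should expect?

Run your pilot with glass as the reference and your polystyrene tubes alongside it. In Rhodococcus equi, some plastic vessels raise the temperature-regulated vapA transcript by tens of times at a temperature that should keep it low. That evidence comes from one laboratory and the mechanism is unknown, so your reporter may be unaffected. However, a pilot using only plastic could not distinguish a leaky promoter from a vessel effect.

1. Write "glass" in the instructions for all starters and reference cultures. Grow three independent starters overnight at 30°C in your usual medium.
2. Dilute each to the same starting density in glass tubes and in polystyrene tubes from each lot the class might use. Match fill, shaking, cap looseness and tube shape as closely as possible, so that aeration is comparable.
3. Grow these at 30°C. Give an additional matched glass set your normal 42°C induction.
4. Harvest at the same growth phase, using your curves. Check that pH is comparable and stabilize the RNA promptly. A brief spin in plastic is reasonable, but do not leave live cells waiting in it.
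5. Treat the RNA with DNase and include controls without reverse transcriptase, because residual reporter DNA would inflate the baseline.
6. For each gene, calculate Q = A^(Cq in 30°C glass − Cq in the test culture), where A is the measured amplification factor per cycle. Divide the gfp Q by the geometric mean Q of your two reference genes.
7. Take the expected induction and its acceptance range from the glass replicates.
8. Accept a plastic lot if its 30°C values agree with glass within replicate variation, and record its number. Otherwise, give the class glass.

If your tubes pass, use them. Repeat the comparison for new lots, because an unchanged catalogue number does not guarantee an unchanged surface.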